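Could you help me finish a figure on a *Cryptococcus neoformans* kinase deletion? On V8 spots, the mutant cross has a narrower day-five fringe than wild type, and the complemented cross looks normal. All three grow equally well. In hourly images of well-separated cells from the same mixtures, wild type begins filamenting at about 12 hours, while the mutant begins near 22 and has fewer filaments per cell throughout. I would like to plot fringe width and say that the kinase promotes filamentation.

Go ahead with that plot and that reading. A narrow fringe is deceptive when a mutant has lost a repressor, starts filamenting early and only later falls behind at the edge. Your hourly images exclude this, because separated mutant cells start late and stay behind. You need no further assay to settle the direction.

1. Use day-five photographs taken at one magnification from spots with matched inocula and lighting.
2. Hide the strain labels, and measure from the colony border to the filament front at several evenly spaced positions.
3. Average those measurements within each spot, and treat independently prepared crosses as your replicates.
4. Plot wild type, deletion and complemented crosses together, showing each replicate and a confidence interval for the difference.
5. State that the kinase promotes mating filamentation under your conditions, and mention the delayed onset in the legend.

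Labs have had mixed results on whether late fringes track early behavior, so check that agreement again for any new mutant. For this one, they agree.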